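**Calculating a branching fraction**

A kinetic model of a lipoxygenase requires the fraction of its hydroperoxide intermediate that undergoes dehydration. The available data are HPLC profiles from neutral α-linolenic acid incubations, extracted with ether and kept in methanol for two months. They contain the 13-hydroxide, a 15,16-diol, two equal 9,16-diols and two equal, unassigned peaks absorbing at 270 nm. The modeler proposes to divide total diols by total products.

That quotient is likely to be too low. Dehydration gives a 15,16-epoxytriene which, unlike leukotriene A4, apparently can survive incubation and extraction. Storage in methanol slowly turns the remainder into a 1:1 pair of 9-methoxy-16-hydroxy artifacts. Check the unassigned peaks by GC/MS, expecting a mass of 410 for the silylated methyl esters. If they match, calculate in moles:

Branching fraction = (hydrolysis diols + methoxy adducts) / all products, including the adducts and the 13-hydroxide.

Exclude double-dioxygenation diols from the numerator. Because the evidence for survival comes from one enzyme system, check the fraction with a fresh incubation.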